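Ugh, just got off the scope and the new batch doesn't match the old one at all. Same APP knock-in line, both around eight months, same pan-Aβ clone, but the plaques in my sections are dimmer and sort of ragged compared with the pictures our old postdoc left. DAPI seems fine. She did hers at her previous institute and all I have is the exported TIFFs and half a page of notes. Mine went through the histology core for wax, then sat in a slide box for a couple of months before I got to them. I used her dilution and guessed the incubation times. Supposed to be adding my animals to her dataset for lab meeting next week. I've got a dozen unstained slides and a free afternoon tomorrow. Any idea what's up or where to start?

My best bet is that wax processing has masked the Aβ and your sections need formic acid retrieval. If she used frozen or free-floating sections, her protocol may have skipped it. Next likeliest is too little primary or too short an incubation, followed by section thickness, since plaques look fuller in a 40 µm projection than in a 5 µm slice. Fixative could matter too: in paraffin sections treated with formic acid, knock-in plaques can look diffuse after PFA, and probably formalin, but solid after Bouin's or Davidson's. Slide storage is probably a minor factor.

Tomorrow, dewax six slides, ideally from one animal. Give two no retrieval, two 5 minutes in 88% formic acid in the hood, and two 20 minutes in hot pH 6 citrate followed by formic acid. Wash well, block for an hour, and stain one of each pair at her dilution and the other at twice the concentration, overnight at 4°C. Add secondary for an hour the next morning and image at identical settings. Rinse gently, as acid loosens sections.

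If retrieval or extra antibody helps, use the winner on the remaining six. If nothing does, ask the core for fresh cuts and a known positive, and try fresh antibodies. If plaques brighten but stay ragged, fix one hemisphere of your next mouse in Bouin's or Davidson's for a day and compare it with your usual fixative.

Email her today about fixation, thickness, retrieval and raw files, because the TIFFs may be contrast-adjusted projections. For lab meeting, show your animals alongside hers as a separate cohort, since differently processed tissue won't give poolable plaque loads or intensities.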